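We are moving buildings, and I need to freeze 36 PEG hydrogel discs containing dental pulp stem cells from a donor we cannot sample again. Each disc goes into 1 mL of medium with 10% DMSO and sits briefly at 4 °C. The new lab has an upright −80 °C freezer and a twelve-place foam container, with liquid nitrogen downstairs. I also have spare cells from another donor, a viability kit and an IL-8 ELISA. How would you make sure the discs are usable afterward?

Begin by finding out how fast that container cools in that freezer. Two holders labeled 1 °C/min can be about three times apart in cooling time, so keep the irreplaceable discs out until you have a curve.

1. Set a logger probe suitable for −80 °C in 1 mL of your DMSO medium. Surround it with eleven filled vials and make sure the wire leaves no gap under the lid.
2. Include your 4 °C step, then record each minute in the freezer until the temperature is steady. Do about four runs, returning the container to the same starting temperature each time.
3. Graph the traces. Your rate is 30 °C divided by the minutes between −10 and −40 °C, and it should be reproducibly near 1 °C/min.
4. If it is much higher, or the vial hits −80 °C within an hour, try more insulation, more thermal mass or another container, and repeat the measurement.
5. Keep the same shelf, starting temperature and twelve-vial load for all three real batches. Hold each at least as long as your slowest trace took to settle before taking it downstairs.

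Now make practice discs from the spare cells, freezing some and leaving others unfrozen. It is tempting to stop at a good viability result after the first 24 hours of recovery, but damaged cells can remain intact that long. The harm shows as low secretion, a failure to proliferate and late death. Examine both groups at 24 and 96 hours for dead fraction, spreading, cell number and IL-8. Record disc diameter and thickness, and convert density to cells per disc so that shrinkage does not pass for growth.

Proceed if viability stays level, totals climb and IL-8 builds up, even if it trails the unfrozen discs. The supporting evidence covers few containers and gels and establishes no ideal total cooling time, which is why your own rehearsal matters.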